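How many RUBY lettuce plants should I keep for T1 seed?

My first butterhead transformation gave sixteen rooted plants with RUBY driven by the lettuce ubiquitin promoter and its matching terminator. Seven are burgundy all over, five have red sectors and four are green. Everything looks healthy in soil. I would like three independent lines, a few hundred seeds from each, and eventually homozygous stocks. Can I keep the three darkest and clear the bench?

Selfing the darkest few is the standard move, but it assumes a thousand seeds apiece, which can be twentyfold too high or worse. Uniformly red lettuce with this cassette appears largely male sterile, however healthy its leaves or yellow its pollen. **Expect 0–50 selfed seeds each, and have wild-type pollen ready for the first flower.**

1. Reconsider the construct. If RUBY is just a marker, the weaker Arabidopsis ubiquitin 10 promoter with the pea RBCS terminator gives pink plants that usually set seed. Skip 35S, which lettuce often silences.

2. Keep at least double the lines you need, so save all seven burgundy plants. Keep the sectored ones too, as they are generally fertile and can yield solid red offspring.

3. Start successive sowings of wild type now. This matters most for your existing plants. As soon as they bloom, rub wild-type pollen on their stigmas, label those heads and pick them roughly two weeks later. Leave other heads to self. The red plant must be the mother.

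4. Count filled seed before claiming bench space. Crossing will probably give tens per line, short of your hundreds.

5. Score each line, keeping crossed and selfed seed apart. For k unlinked insertions, the pigmented share is 1 − (1/2)^k from crosses and 1 − (1/4)^k from selfing. Around 40–50 cross seedlings separate one locus (50%) from two (75%). Include pink seedlings as carriers, list patchy ones separately as probably silenced, and genotype the greens if there are too many.

6. Verify homozygotes through their offspring. With one harmless insertion, the probability that n red selfed plants include none is (2/3)^n, about 2% for ten. With your cassette you may never recover one, so be ready to maintain hemizygotes.

The evidence covers little material, and pigment cost is only a suspected cause. Check survival and seed set in any new cultivar, since deep red crisphead plants can die after transplanting.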